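A whole gene cluster can vanish from the assembled genome of a GC-rich bacterium, despite deep sequencing. Software that starts from short reads inherits their gaps, possibly caused by biased library preparation or collapsed repeats. Assembling long reads separately can reveal the cluster. In general, a method that loses sequences selectively cannot itself certify their absence.

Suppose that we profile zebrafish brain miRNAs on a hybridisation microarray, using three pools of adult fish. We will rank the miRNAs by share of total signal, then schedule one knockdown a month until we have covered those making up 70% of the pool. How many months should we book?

The schedule relies on one method seeing many sequences equally well, and any that it loses will cede their places to the rest.

| Genome | Brain |
|---|---|
| Short-read assembly | Array hybridisation |
| Omitted cluster | Abundant miRNA with little signal |
| Separate long-read assembly | qPCR |

We might therefore book months for minor miRNAs and omit the largest. Unlike a second assembly, however, qPCR finds only what we ask for.

Another platform suggests what to ask. For unknown reasons, the nCounter human v1 assay can miss miR-124 although qRT-PCR indicates that it dominates induced neurons. This array is unproven either way, so list the miRNAs expected in brain, including miR-124, and assay them in the same RNA. Add two anchors quantifiable by both methods. Estimate any missed miRNA as anchor signal × 2^(anchor Cq − target Cq), averaging across anchors. Recompute all shares, check that the ranking holds with each anchor alone, and book the months from that list.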